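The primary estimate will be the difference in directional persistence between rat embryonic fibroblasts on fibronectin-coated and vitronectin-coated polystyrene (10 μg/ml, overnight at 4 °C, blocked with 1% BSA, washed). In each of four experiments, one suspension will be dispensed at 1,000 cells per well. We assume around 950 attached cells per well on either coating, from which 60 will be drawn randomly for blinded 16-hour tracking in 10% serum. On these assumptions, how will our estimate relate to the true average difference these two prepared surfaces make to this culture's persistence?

Within each experiment, both coatings receive cells from the same suspension, so the groups start out alike apart from chance. Random selection makes the tracked cells representative of those attached, and blinding keeps the analyst's expectations out of the tracks.

The step at which the populations could diverge is attachment. If each coating retained a different kind of cell, persistence could differ without either surface having changed any cell's behaviour. That would require a substantial share of cells to be left behind, and here about 950 of 1,000 attach on either surface. Even if the 50 lost on fibronectin were entirely different in kind from the 50 lost on vitronectin, 900 of each 950 would represent the same population, leaving only about 5% free to differ.

As a rough illustration, if those unshared cells differed by a sizeable 0.2 on a persistence scale of zero to one, they would move the comparison by about 0.01. That already assumes no overlap in the losses, whereas many cells that fail to attach are damaged and would fail on both surfaces. For comparison, an illustrative cell-to-cell standard deviation of 0.2, with 240 tracks per coating, gives a standard error of about 0.02 before any variation between experiments is counted. Selective attachment is too small to alter the reading.

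We will calculate the fibronectin minus vitronectin difference in mean persistence within each experiment, then report the average of the four differences with a 95% confidence interval on three degrees of freedom.

On these assumptions, our estimate will be essentially unbiased for the true average difference that the two prepared surfaces make to this culture's persistence over 16 hours in 10% serum, falling above or below it through ordinary sampling variation.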